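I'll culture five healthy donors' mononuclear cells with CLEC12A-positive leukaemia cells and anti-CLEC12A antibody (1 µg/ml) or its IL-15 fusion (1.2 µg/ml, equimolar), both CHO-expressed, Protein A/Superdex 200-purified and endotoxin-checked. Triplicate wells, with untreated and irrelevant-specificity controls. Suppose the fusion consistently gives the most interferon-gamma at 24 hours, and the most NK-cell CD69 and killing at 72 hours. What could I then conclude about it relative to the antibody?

Consider what an NK cell meets in these wells. Within minutes, either protein begins coating the leukaemia cells, and as the cells settle together, clustered Fc engages CD16. The NK cell degranulates, makes interferon-gamma over the following hours and sheds some CD16. With antibody alone, its response tends to fade over three days with little cytokine support. With the fusion, it also receives IL-15, which sustains survival, replenishes granzyme and perforin, and amplifies interferon-gamma release. Your 24-hour and 72-hour readings suit that sequence.

The cell could also be responding to something else in the fusion preparation, such as aggregates that cross-link CD16, or contaminants that prompt monocytes to release cytokines. To explain your result, these would have to be abundant or potent enough to raise all three readouts in five donors. Both proteins come from the same host and purification, size exclusion removes most aggregates and free fragments, and endotoxin has been checked. Even a residual 1% is only about 12 ng/ml, which is unlikely to rival a full dose of Fc and IL-15. I would not doubt the comparison on that account.

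The other question is whether the NK cell needs to meet IL-15 on the target, since soluble fusion could also stimulate it, and CD69 rises with cytokine alone. That could account for a substantial part of the gain, but it affects the explanation and leaves the ranking intact. Your irrelevant-specificity control addresses targeting if it carries the same IL-15 fusion.

You could conclude that, at this equimolar dose, the fusion produces more interferon-gamma, NK-cell activation and leukaemia cell killing than the antibody in healthy-donor cultures, most plausibly through its IL-15. The interferon-gamma and killing belong to the whole culture, so they need not come solely from NK cells. Claiming that fusion beats giving the two components separately would need an antibody-plus-IL-15 arm.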